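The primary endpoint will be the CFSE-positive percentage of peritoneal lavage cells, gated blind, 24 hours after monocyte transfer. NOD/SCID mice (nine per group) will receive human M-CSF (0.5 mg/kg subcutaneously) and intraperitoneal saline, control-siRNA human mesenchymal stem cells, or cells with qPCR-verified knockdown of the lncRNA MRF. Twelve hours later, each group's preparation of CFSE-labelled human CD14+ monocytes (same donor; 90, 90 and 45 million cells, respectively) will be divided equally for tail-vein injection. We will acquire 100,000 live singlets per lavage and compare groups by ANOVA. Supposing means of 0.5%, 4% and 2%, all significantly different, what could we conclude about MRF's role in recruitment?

The labelled percentage in a lavage measures recruitment only when animals receive comparable numbers of labelled cells. Dividing each preparation among nine mice gives 10 million monocytes per mouse in the saline and control-siRNA groups, but only 5 million in the knockdown group.

At an unchanged recruitment efficiency, half the input should give roughly half the labelled percentage, turning 4% into about 2%. That is the entire supposed knockdown effect: both stem cell groups yield 0.4 percentage points per million monocytes injected. Saturated recruitment could weaken this proportionality, but nothing here demonstrates saturation. Acquiring 100,000 events fixes only the number sampled and does not correct the dose.

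The percentage also depends on host cell numbers, which injected stem cells may alter. However, explaining the eightfold rise over saline would require roughly eightfold fewer host cells, which is unlikely.

These data would support recruitment by control stem cells, but would not show a role for MRF, because 2% is what would be expected if knockdown did nothing. The comparison should be repeated with the same monocyte dose in every mouse, ideally from one pooled preparation, with absolute labelled cell counts per lavage.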